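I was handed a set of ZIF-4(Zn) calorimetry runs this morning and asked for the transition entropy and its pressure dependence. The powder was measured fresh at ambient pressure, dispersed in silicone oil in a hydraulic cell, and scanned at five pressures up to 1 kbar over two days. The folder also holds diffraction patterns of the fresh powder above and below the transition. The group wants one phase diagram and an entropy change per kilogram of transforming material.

A hasty result would understate the entropy change by counting crystals that never transform, so I need the diffraction patterns first.

Can fresh-powder patterns describe the sample after two days under pressure? I would doubt it if the medium were a gas that enters the pores. Within hours, nitrogen can lastingly shift this framework's transition by tens of kelvin and deactivate much of the powder, partly by forming a dense polymorph. I would then need a new ambient scan and new phase fractions.

These runs used silicone oil, though, which stays outside the pores. ZIF-4 is reported to remain reversible in it to about 4 kbar, well above our maximum. The fresh measurements are the right reference, and I can proceed normally.

I will refine the untransformed mass fraction, take f = 1 − w(untransformed), and report both ΔS(total) and ΔS(active) = ΔS(total)/f. Then I will plot the ambient and pressurized transition temperatures together, fit dT/dp, and compare it with Δv/ΔS(active), taking the specific volume change Δv from diffraction.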